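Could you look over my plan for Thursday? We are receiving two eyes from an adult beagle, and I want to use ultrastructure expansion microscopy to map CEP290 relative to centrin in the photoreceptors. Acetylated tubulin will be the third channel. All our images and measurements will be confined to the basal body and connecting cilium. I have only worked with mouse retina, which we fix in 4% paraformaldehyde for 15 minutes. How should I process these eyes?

The usual approach is your 15-minute fixation, and its flaw in dog retina is that it leaves outer segments broken and unevenly swollen. When those must be imaged, the eyecup should get 3 hours in 4% paraformaldehyde and then 24 hours in 2%. Your measurements stop at the connecting cilium, however, and brief fixation preserves both it and the basal body. Go ahead as usual.

1. Remove the cornea, lens and vitreous, and fix for your normal 15 minutes.
2. Take 5 mm punches and lift the neural retina off the pigment epithelium.
3. Anchor in 2% acrylamide and 1.4% formaldehyde overnight at 37°C.
4. Soak in monomer without initiators for 90 minutes. Gel with initiators for 45 minutes on ice and 60 minutes at 37°C.
5. Denature in SDS buffer at 95°C for 90 minutes, then expand and stain.

Divide the final gel diameter by the starting diameter, expecting about 4.2. Before mapping in detail, confirm that centrin sits inside the axoneme and CEP290 outside it.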